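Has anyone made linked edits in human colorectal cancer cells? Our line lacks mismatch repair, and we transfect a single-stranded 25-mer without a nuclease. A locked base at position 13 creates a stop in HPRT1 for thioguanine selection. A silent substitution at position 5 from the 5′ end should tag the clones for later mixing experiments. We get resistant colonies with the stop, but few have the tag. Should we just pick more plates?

Redesign the oligo first. Its first six to eight nucleotides are probably being removed by an endonuclease after annealing, so the stop enters the genome without your tag.

Keep the locked base at 13 and the tag as ordinary DNA. Make the three linkages immediately 3′ of the tag phosphorothioate, namely 5–6, 6–7 and 7–8, and leave the rest as phosphodiesters. That placement can turn a small minority of tagged colonies into a large majority. Protecting the 5′ terminus cannot stop an internal cut. A block further inward helps less, probably because the tag can still be cut off ahead of it.

The evidence comes from one position at one mouse reporter, so test old and new oligos side by side in your line. Plate generously, since a 5′ mismatch lowers yield. For each oligo, multiply resistant colonies per cell by the tagged fraction, and use whichever gives more. If at least 70% are tagged, sequencing ten colonies gives five tagged clones with 95% probability. Do not assume this rescue carries over to repair-proficient lines.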